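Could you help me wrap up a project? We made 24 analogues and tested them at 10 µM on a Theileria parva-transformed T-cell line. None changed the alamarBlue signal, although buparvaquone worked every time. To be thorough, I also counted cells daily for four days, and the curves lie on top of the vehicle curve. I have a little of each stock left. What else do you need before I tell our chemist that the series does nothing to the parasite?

I need a parasite count. Both of your assays follow the T cells, which can divide normally for days even when parasite load drops about as much as it does under buparvaquone. The evidence for this comes from one chemical series in culture, so only imaging will tell whether yours behaves similarly. For now, tell your chemist that host growth is unaffected and antiparasitic activity is undetermined.

1. Repeat all 24 at 10 µM for 48 hours, beside vehicle and 50 ng/mL buparvaquone.
2. Stain with DAPI and anti-H3K18me1. Record host numbers and parasite nuclei per cell, covering at least 50 cells per condition in three experiments. Simply scoring cells as infected would overlook smaller schizonts.
3. Plot 1 − (treated nuclei per cell / vehicle nuclei per cell) against relative host count.
4. Accept reductions beyond three standard deviations of vehicle, whether or not growth slows. If host numbers also drop, check uninfected cells, since toxicity can mimic activity.
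5. Retest hits at lower doses and in a second infected line, confirming shrinkage with a schizont surface marker.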